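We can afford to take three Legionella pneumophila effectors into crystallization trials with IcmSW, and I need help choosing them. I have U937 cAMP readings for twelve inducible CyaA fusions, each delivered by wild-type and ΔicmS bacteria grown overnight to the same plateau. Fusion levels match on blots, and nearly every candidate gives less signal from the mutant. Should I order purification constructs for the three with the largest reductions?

Each cAMP reading reflects both the effector's need for adaptors and the condition of the secretion apparatus. As cultures reach a plateau, ΔicmS cells degrade the coupling protein DotL while wild-type cells keep it. Even independent effectors then lose signal, so your shortlist could include proteins that never use IcmSW.

Retest before ordering. Blot hourly samples of both strains for DotL to find when it declines. Induce fresh cultures in early exponential phase for about 2.5 hours, and harvest in late exponential phase ahead of that decline. Dot/Icm is already operating then. Confirm matched expression, spin equal numbers of washed bacteria onto differentiated U937 cells, and measure cAMP after an hour.

Subtract a secretion-deficient strain's background and calculate mutant-to-wild-type ratios. Accept the run if the independent control RalF is near one and the dependent control SdeA is far below it. I cannot say how biased your existing numbers are, but running RalF at both phases will give an estimate. Shortlist candidates that remain strongly impaired, then confirm direct binding before crystallization.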